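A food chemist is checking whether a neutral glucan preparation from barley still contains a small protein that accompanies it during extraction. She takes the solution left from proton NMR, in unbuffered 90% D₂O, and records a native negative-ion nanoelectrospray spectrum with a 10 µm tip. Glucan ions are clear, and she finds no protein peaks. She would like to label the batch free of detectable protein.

**Why do the clear glucan peaks fail to justify the label?**

They show only that glucan ionizes. Heavy water can push a protein's negative ions below the noise while barely affecting neutral polysaccharides, RNA or exceptionally acidic proteins. The probable reason is that sodium adducts divide the protein signal among many weak peaks.

**Which measurement would reveal whether this has happened?**

She should spray the same batch from H₂O at the same concentration and tip size. For both solvents, she collects replicate spectra in each polarity, switching without changing tips or retuning. She then calculates S/N(H₂O) ÷ S/N(D₂O), where S/N is the signal-to-noise of the tallest protein peak. A far greater loss for negative ions, with more sodium adducts, implicates the solvent. Aliquots at 10, 25 and 50% D₂O let her follow the adducts before the peaks vanish.

**How could she improve detection in the existing solution?**

She could try a 1 µm tip, ammonium acetate or in-source activation, expecting incomplete recovery. Few proteins have been examined this way, so she should verify detection with a protein-spiked portion.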